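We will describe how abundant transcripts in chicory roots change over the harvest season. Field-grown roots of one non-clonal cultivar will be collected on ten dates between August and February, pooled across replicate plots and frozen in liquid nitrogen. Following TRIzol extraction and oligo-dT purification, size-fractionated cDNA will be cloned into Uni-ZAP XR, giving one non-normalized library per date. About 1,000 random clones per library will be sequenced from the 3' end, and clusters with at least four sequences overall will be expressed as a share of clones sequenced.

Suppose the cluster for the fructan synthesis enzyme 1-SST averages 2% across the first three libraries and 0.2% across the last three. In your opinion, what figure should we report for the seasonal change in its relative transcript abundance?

The readout is the fraction of clonable polyadenylated RNA assigned to one sequence cluster. Three libraries supply about 3,000 clones, so 2% represents about 60 clones and 0.2% about six. If relative abundance had not changed, those 66 clones would divide roughly equally between the two periods. Sampling cannot plausibly give the observed split, although the small late count limits precision. The four-sequence threshold is comfortably passed.

Misassignment could create or hide a signal, because 1-SST is related to 1-FFT and the vacuolar invertases, and a non-clonal cultivar carries several alleles. However, reads from the 3' end include untranslated sequence that generally separates these genes well. Alleles or alternative polyadenylation sites might split 1-SST between clusters, but a false tenfold fall would require about nine tenths of its reads to move into another cluster late in the season. That is unlikely in pooled roots from the same population, and would be visible in the cluster annotations.

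Reverse transcription, size fractionation and cloning also favour some transcripts over others. The same transcript is being compared through the same procedure, so this bias largely cancels, and variation between preparations is unlikely to approach tenfold consistently across groups of three libraries.

Finally, abundant cold-induced transcripts could dilute 1-SST. To explain the whole decline, they would have to make up about 90% of late-season messenger RNA, which is implausible. More modest dilution is already part of what relative abundance means. A real decline also fits the ending of fructan accumulation in autumn.

The figure to report is an approximately tenfold decrease in relative 1-SST transcript abundance, from 2% to 0.2%, or about 90%, between the early and late sampling periods. It should be accompanied by the clone counts and a rough 95% interval of fourfold to thirtyfold from counting error alone.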